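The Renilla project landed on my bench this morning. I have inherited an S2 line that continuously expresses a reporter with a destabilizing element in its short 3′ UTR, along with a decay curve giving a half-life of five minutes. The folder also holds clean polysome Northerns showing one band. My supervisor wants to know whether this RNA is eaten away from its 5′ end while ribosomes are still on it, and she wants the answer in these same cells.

With such an unstable message, my instinct is to keep transcription going for the sake of signal. But that extra signal would be newly made, intact RNA, which is exactly what overwhelms the fragments. I need a better proportion of decaying molecules, so I should stop synthesis first and freeze ribosomes afterward.

How long can I afford between the two? Using 2^(−t/5), five minutes leaves half the full-length RNA, and twenty leaves about 6%. I will start with five.

That puts actinomycin D (5 µg/mL) at fifteen minutes before harvest and emetine (100 µg/mL) at ten, with no medium change. I will run cleared lysates through 15–40% sucrose and probe each end of the coding region, looking for smaller polysomal RNAs that have kept only the 3′ part.

There is little evidence on optimal timing, so other flasks will get a two-minute gap or just emetine. I will also check that the shutoff spares the polysome trace, and that swapping emetine for harringtonine (2 µg/mL, five minutes) moves the reporter up the gradient. Any fragments will tell me where decay occurs, but not its rate.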